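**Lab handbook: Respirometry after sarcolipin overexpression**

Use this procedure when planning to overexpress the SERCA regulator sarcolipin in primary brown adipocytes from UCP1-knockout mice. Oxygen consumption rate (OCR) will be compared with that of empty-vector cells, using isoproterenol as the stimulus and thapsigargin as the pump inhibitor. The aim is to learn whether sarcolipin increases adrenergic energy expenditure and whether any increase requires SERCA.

1. **Put both constructs on one plate, each with drug and vehicle wells.** Use medium containing 25 mM glucose and 2% fatty acid-free albumin. Each construct needs its own vehicle comparison.

2. **Record resting OCR before any inhibitor is added.** This step matters most. Under these conditions, thapsigargin elevates resting OCR in UCP1-knockout brown adipocytes and does not lower the stimulated peak. Pretreating therefore makes the response appear inhibited and leaves you without that well's original baseline.

3. **Inject 5 μM thapsigargin or vehicle and read for one hour.** Overexpressing cells may or may not shift as controls do, and unequal shifts could imitate unequal SERCA dependence.

4. **Add 100 nM isoproterenol and calculate two responses.** These are peak minus pre-drug OCR and peak minus post-drug OCR. Together they distinguish a raised baseline from a reduced peak. Compare constructs in vehicle wells to see whether sarcolipin enlarges the response at all.

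5. **Give FCCP to parallel wells.** Peaks may match simply because the cells cannot respire any faster.

6. **Test dependence without thapsigargin.** The drug could stimulate one source of respiration while removing another, which neither subtraction would reveal. Knock down Atp2a2 (SERCA2) for 72 hours and confirm reduced expression. Separately, apply 20 μM BAPTA-AM for one hour and confirm calcium buffering. Interpret the two together, as another isoform might compensate for knockdown. Without overexpression, expect little effect from knockdown and none detectable from chelation.

7. **Make the call for each construct.** With a steady baseline, either calculation serves. With a lower peak, exclude toxicity and seek confirmation in step 6. With a higher baseline and preserved peak, report both calculations and rely on step 6. Attribute extra respiration in sarcolipin cells to SERCA only when those independent tests support it.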